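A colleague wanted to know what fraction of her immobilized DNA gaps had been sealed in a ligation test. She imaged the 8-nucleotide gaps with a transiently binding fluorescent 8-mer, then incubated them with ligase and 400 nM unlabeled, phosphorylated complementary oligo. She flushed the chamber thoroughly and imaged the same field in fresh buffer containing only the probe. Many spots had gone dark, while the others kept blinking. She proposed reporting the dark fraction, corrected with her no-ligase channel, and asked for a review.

Her analysis is appropriate. An unlabeled complementary oligo complicates such measurements when it shares the solution with the probe. At 100–600 nM it can shorten probe dwells in a short gap, even without a toehold, so lost signal no longer reflects only occupied sites. Findings on that effect vary among labs, and anyone imaging both strands together should check dwells across matched and mismatched titrations.

Here, the chamber was flushed and the imaging solution contained only probe. Unligated 8-mers dissociate and wash away, leaving no free competitor to cut a binding event short. A sealed gap is unavailable, and an open gap binds probe as before. She can proceed as planned.

1. Align the two movies, using the same probe concentration, buffer, illumination, duration and detection settings for both.

2. Select molecules with enough events in the first movie that an open gap would be unlikely to stay dark by chance in the second.

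3. Set an activity threshold from background regions, and classify each selected molecule as active or dark after incubation.

4. Calculate the fraction still active in the ligase channel, R, and in the no-ligase channel, R₀. The control accounts for sites lost through handling and imaging.

5. Report the sealed fraction as 1 − R/R₀. For illustration, if R is half of R₀, about half of the surviving gaps have been filled.

6. Estimate the uncertainty from independent chambers.

Her report should define sealed as stably filled, because joining just one end of the oligo can also exclude the probe. She needs neither a competitor titration nor a concentration-dependent dwell correction to obtain that number.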